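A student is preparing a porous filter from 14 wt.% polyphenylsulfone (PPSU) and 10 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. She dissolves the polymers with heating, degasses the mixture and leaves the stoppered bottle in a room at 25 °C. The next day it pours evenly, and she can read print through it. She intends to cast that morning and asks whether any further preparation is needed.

**1. When do such blends need extra treatment?**

They need it when F127 exceeds its miscibility limit. With 20 wt.% PPSU and 10–15 wt.% F127, heating cannot remove the haze. Cooling to about −16 °C and returning just to ambient gives temporary clarity for casting.

**2. Does her bottle fall in that category?**

No. At 14 wt.% PPSU, roughly 16 wt.% F127 is miscible at 25 °C, so her solution is comfortably single-phase.

**3. What should she do next?**

She should cast at room temperature as intended, without any cold step.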